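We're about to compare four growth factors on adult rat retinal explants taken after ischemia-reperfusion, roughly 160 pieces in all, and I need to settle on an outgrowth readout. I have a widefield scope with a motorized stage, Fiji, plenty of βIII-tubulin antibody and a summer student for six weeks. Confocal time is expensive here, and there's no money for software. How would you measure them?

I'd count βIII-tubulin-positive, GFAP-negative neurites crossing rings at fixed distances from the explant edge, using stitched widefield images. Adult outgrowth is usually sparse enough to count, and crossings are less sensitive to staining brightness and tissue spreading than area is. Buy a GFAP antibody, because after ischemia more Müller cells and astrocytes migrate out, and some express βIII-tubulin, so a factor acting on glia could appear to grow axons. Save the confocal for unclear overlaps.

1. Cut equal pieces at matched eccentricity and spread each retina across all four factors and vehicle, so every rat serves as its own control. Fix them all at the same age, typically seven days.
2. Fix in 4% paraformaldehyde for 20 to 30 minutes and stain with your antibody at about 1:500 to 1:1000, plus anti-GFAP from another host species and DAPI. Add solutions gently and leave a little liquid between washes, because explants lift easily and take their axons with them.
3. Tile at 10x with 10 to 15% overlap. Keep exposure constant and set it for the thin neurites, letting the tissue saturate. Stitch with Fiji's Grid/Collection plugin.
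4. Code the filenames, outline the tissue on DAPI, and have a macro enlarge that outline by 100, 250, 500 and 1,000 µm. Subtract background, threshold, skeletonize and count crossings. The free Neurite-J plugin does a similar analysis. Review crossings against GFAP, keeping thin, continuous axons. Don't simply erase GFAP-positive pixels, since axons often run along glia.
5. Check about 15 explants against hand counts, then lock the settings. If debris defeats the threshold, counting two rings by hand with Cell Counter is manageable for 160 pieces.
6. Choose one primary endpoint beforehand, such as crossings at 250 µm. Keep attached explants with no growth as zeros, and record detachments separately. Average pieces per rat and treatment, or use a mixed model, because rats are your replicates.

If most pieces grow only a few axons, count them at the edge and trace the longest five in SNT. If growth is too dense to resolve, use thresholded area outside the tissue instead, provided GFAP shows that glia contribute negligibly in every group.

Give the student one week for a pilot, two for staining and imaging, and two for analysis, leaving one spare. Try to have the cultures fixed before they arrive.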